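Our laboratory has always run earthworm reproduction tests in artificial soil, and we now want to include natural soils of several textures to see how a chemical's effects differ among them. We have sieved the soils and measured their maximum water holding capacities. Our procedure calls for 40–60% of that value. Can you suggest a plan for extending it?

Change the moisture rule first. Worms respond to how tightly water is held, and your range can leave fine soils at tens of times the suction of artificial soil, suppressing reproduction without any chemical.

1. Pack triplicates as in your vessels and determine dry bulk density. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5, where pF is log10 of suction in hPa.

2. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Here θ is volumetric water content, h is suction, θr and θs are residual and saturated contents, and α and n describe shape.

3. Read every curve at the suction your artificial soil has at 55% of capacity, approximately pF 1.6. Expect natural soils to need about 65–80%, and document this.

4. Calculate w = θ × water density/dry bulk density. Add dry mass × (w − existing gravimetric content), counting the dosing solution. Mix in the chemical first, then top up each vessel without stirring.

5. Check worm-free vessels after two days, and hold water content within 10% of target.

Few soils underpin this setting, so verify that controls reproduce similarly. Toxicity may still differ through organic carbon and pH.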